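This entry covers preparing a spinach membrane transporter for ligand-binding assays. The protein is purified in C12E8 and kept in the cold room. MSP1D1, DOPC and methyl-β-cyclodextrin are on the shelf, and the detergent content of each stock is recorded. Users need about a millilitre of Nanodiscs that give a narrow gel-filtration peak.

1. Combine transporter, scaffold and lipid in glycerol-free buffer. Total the C12E8 from every stock, because it sets the cyclodextrin dose. Multiply percent (w/v) by 18.6 to obtain mM.
2. Leave the cold room and warm the tube at 30 °C for 5 minutes. This step matters most. Although DOPC stays fluid below freezing, cold assembly with cyclodextrin makes fewer, less uniform discs, probably because detergent disappears faster than lipids can rearrange.
3. Mix in equimolar cyclodextrin in one portion. An excess can strip lipid.
4. Keep the tube at 30 °C for 15 minutes. Extra time at room temperature offers no advantage, and 40 °C risks denaturation for little gain.
5. Now chill, centrifuge at 100,000 × g for 20 minutes at 4 °C to remove aggregates, and run cold, detergent-free gel filtration.
6. Confirm that transporter and scaffold coelute ahead of empty discs, and check binding, since heat tolerance varies between proteins. If binding suffers, use aliquots to find the lowest temperature that preserves it and still gives a sharp peak.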